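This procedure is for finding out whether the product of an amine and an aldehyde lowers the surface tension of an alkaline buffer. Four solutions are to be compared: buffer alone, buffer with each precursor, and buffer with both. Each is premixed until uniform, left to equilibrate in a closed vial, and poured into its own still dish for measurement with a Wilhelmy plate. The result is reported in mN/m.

A hurried measurement can mistake a dirty plate or an ageing surface for an effect of the product. A different error threatens experiments that infer surfactant action from moving droplets, since opposed acid and base feeds can circulate an amine-aldehyde emulsion without any product. Here the liquids are uniform and unfed, and the plate measures tension directly, so no flow controls are needed.

1. Clean the plate and dishes, then check pure water, which should read about 72 mN/m at 25 °C. A low value suggests contamination.
2. Match temperature, pH and buffer concentration across the samples, because each can shift the reading.
3. Wet the plate fully and wait for a steady value, since adsorption takes time.
4. Measure three preparations of each solution, cleaning between them, to establish the scatter.
5. Compare the mixture with the buffer and both single-precursor solutions, as a precursor may itself be surface active.

Report the differences directly as changes in surface tension, with their replicate spread.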